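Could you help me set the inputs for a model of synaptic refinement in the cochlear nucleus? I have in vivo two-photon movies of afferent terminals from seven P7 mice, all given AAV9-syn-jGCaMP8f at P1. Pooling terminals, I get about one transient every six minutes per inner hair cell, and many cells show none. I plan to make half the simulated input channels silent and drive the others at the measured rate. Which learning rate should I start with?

Settle the inputs before tuning plasticity. Transgenic labelling typically reveals one or two transients a minute per hair cell, about ten times your figure. Your terminals probably express too little sensor for small events to emerge from noise, so the model would treat undetected activity as silence.

1. Graph your rates against resting brightness and noise to see whether faint terminals look quieter.
2. Get P7 recordings from Snap25-GCaMP6s pups, with sealed cochlear ducts, both sides of the hair cells sampled and at least five minutes per field.
3. Process both sets alike. After motion correction, compute (F − F0)/F0 from baseline F0, and keep peaks above two trace standard deviations and over 200 ms wide at half height. Merge each cell's peaks within one second and divide by time.
4. Take rates and active fractions from the transgenics, then tune learning.

Do not just multiply by ten. That factor is thinly supported, its cause is unproven, and scaling cannot recover event timing. Also simulate higher rates, since transgenics may miss events, and make spikes per transient a separate parameter.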